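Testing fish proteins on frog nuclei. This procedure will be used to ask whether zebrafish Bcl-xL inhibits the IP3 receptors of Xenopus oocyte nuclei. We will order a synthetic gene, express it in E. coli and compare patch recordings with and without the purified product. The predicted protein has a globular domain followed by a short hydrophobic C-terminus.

1. Order the entire coding region. Mammalian Bcl-xL stripped of its anchor stays folded but loses IP3R1 inhibition at 1 µM. Purified Bcl-2 tolerates the cut, so relatives cannot vouch for a deletion.
2. Verify the C-terminus by mass spectrometry of intact protein, since bacteria can shorten it unnoticed.
3. Run a Bax liposome leakage assay for separate evidence of function.
4. Compare complete and anchorless forms at submaximal IP3, because the fish protein's requirement is unestablished.
5. Increase an ineffective truncation's dose before writing it off. Keep using full-length unless both work equally.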